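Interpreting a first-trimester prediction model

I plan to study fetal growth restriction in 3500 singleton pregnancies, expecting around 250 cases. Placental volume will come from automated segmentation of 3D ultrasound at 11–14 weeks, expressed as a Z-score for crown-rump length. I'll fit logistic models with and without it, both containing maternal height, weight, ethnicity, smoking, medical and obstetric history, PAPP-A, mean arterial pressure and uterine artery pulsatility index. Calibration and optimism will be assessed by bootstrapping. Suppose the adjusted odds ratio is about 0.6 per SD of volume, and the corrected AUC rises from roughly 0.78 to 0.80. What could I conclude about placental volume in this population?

The first question is whether volume overlaps so much with the other predictors that its coefficient becomes unstable. Larger placentas tend to produce more PAPP-A, and volume also has some relation to maternal size and uterine artery resistance. Serious instability, however, would require those variables to explain around 80% of its variance. A rough, generous expectation is 20–35%, which would widen the standard error by only about 10–25%. With 250 cases, an odds ratio of 0.6 would then have a 95% interval of roughly 0.5 to 0.7. The overlap limits how much volume can add, but the comparison between models already accounts for that.

The measurement steps also deserve a look. Gel and diagnostic ultrasound do not alter placental size. Probe pressure and bladder filling mainly change its shape, while a local contraction or acoustic shadow can cause the software to include myometrium or miss an edge. These errors mostly add noise and weaken the association. To manufacture it, they would have to track later growth restriction strongly and independently of maternal weight and the other covariates, which is unlikely.

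Finally, a gain of 0.02 could reflect overfitting. Here, though, only one term is being added, there are roughly 15 to 20 cases per parameter, and the AUC has been corrected for optimism. A gain of this size is also about what such an odds ratio should contribute to an already useful model.

The supported conclusion is that smaller first-trimester placental volume independently predicts growth restriction in this population. Each SD decrease raises the odds about 1.7-fold at the same values of the other predictors, and including volume modestly improves discrimination. This does not establish causation or show that the extra scan is worthwhile. Clinical adoption would depend on external validation and on how many additional cases are detected at an acceptable false-positive rate.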